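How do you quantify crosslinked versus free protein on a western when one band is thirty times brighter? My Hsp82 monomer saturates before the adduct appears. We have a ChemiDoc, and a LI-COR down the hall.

Use the LI-COR with near-infrared secondaries. A thirtyfold difference is well within its range, so both bands should be measurable in one scan. The membrane and antibody can still saturate with a protein as abundant as Hsp82, so establish the linear range first.

1. Run a twofold dilution series of your best crosslinked sample, from about 20 µg of lysate down to 0.3 µg, beside an unirradiated or untreated control. A 6% or 3 to 8% Tris-acetate gel will separate the adduct well.

2. Wet transfer to low-fluorescence PVDF, overnight at 30 V in the cold with no more than 10% methanol. Stain the gel afterwards, because large adducts transfer poorly and are easily underestimated.

3. Block without Tween, probe, and use an 800 nm secondary at about 1:15,000. If Hsp82 is tagged, probe for the tag, since most Hsp82 antibodies also see Hsc82.

4. Scan without saturated pixels, subtract local background, and plot each band against load. Choose a load where halving the sample halves both signals.

5. Calculate the crosslinked fraction as adduct divided by adduct plus monomer, using three independent cultures. A 30:1 ratio gives about 3.2%.

If no single load suits both bands, run each sample neat and diluted 1:20 on the same gel. Read the adduct from the neat lane and the monomer from the diluted one, then multiply the monomer by twenty. This also works on the ChemiDoc, where the bands will now be similar enough for one exposure. Use a moderate ECL substrate, since pale band centres mean the substrate is running out. If yours is an MP with near-infrared channels, you can do the fluorescent version there.

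Report the result as an apparent crosslinked fraction, because transfer and epitope access can differ between the species. Comparisons of the same adduct across conditions are more trustworthy than the absolute percentage.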